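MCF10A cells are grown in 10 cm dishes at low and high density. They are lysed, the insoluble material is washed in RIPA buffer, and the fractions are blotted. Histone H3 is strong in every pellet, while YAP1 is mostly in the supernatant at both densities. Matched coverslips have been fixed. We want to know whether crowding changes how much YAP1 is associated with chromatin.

Start from what produces a band:

Pellet YAP1 = YAP1 bound in the living cell × fraction retained + background.

Histones grip DNA, so their retention is high. YAP1 binds through other proteins and can wash away. As its retention approaches zero, both densities look alike, however good H3 appears.

Ordinary fractionation often retains enough to track nuclear-versus-cytoplasmic shifts, so use it for that question. Losses vary between labs for unknown reasons, so check by staining the coverslips. If visibly nuclear YAP1 blots as soluble, or you need harsh chromatin washes, as here, retention must be secured before lysis. That calls for a cell-permeable, cleavable crosslinker, dithiobis(succinimidyl propionate), or DSP.

1. Rinse off medium, whose amines consume DSP. Add 6 mL PBS with 1 mM DSP, freshly diluted from DMSO, for 30 minutes at room temperature. Withhold reducing agents until step 5.
2. Quench with 180 µL of 1 M Tris pH 8.0 for 15 minutes, then rinse three times with PBS.
3. Now lower the background term. Lyse in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, with protease inhibitors and RNase. Spin at 15,000 × g for 10 minutes at 4°C.
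4. Rinse the pellet five times with 400 µL PBS, because guanidine precipitates SDS. Resuspend in PBS and spin at 10,000 × g for 2 minutes.
5. Sonicate briefly in LDS sample buffer with DTT, heat at 70°C for 10 minutes, and blot equal cell equivalents.

Each term needs a check. A dish without DSP tests retention, actin depletion tests background, and release by micrococcal nuclease before reduction supports binding beyond mere insolubility. The evidence is mainly qualitative and may not hold in your cells, so compare the density trend with your images.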